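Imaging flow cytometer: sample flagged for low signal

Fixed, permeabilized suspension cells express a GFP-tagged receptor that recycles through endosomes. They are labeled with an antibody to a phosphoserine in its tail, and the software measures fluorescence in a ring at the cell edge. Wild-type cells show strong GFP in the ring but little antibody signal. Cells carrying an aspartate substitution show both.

The labeling may be fine. Phosphorylated receptor can be a fleeting internal population, leaving the abundant surface receptor unstained. Aspartate, if the antibody recognizes it, provides an epitope that phosphatases cannot remove.

Confirm that recognition by blotting against wild-type, alanine and phosphatase-treated protein. Then add an interior mask and rerun wild type with and without a recycling block, giving alanine and knockout cells the same treatment. If only wild type gains internal signal overlapping GFP, adopt trapped wild type and aspartate cells as positives, and stop flagging dark rings in untreated wild type.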